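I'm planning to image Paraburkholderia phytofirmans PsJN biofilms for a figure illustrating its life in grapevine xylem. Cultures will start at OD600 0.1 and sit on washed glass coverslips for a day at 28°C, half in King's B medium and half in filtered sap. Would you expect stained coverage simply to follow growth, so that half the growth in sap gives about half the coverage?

That forecast treats cell supply as the only limit, although the experiment also removes the surface on which the cells normally live. Wherever that is done, the fraction that attaches can change independently of the number available, and good attachment in a rich medium may conceal the difficulty.

With a coverslip in place of a vessel, coverage in sap could fall well below what growth predicts. Your figure would then portray PsJN as a feeble coloniser, and you might wrongly blame nutrition. A xylem bacterium that makes plenty of biofilm in rich medium can cover only about a tenth of bare glass in sap, probably because there is no cellulose-rich wall to hold. Imitating that wall with carboxymethyl cellulose–dopamine can give roughly six times as much. Neither figure is established for PsJN, so I can't promise you a number.

Find out by coating coverslips with 0, 5, 10 and 20 mg/mL conjugate in water, adding 20 µL of 1 M NaOH per mL. Leave them overnight at 37°C and rinse three times. Test each in both liquids with its own cell-free blank, record growth, and image at least ten fields. If coating raises coverage in sap at similar growth, show both surfaces in your figure.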